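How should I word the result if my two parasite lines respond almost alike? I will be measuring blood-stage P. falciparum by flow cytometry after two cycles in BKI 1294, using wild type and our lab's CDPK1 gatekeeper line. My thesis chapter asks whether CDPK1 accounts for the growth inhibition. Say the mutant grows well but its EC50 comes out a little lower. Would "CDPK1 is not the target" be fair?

That sentence goes beyond what those two curves can show. Expect the mutant parasites to be around 1.5-fold more sensitive to BKI 1294, even though their enzyme is highly resistant. The enzyme also has only about half its normal activity, which you cannot see from growth. You are comparing lines that differ in kinase function as well as in inhibitor binding.

Before writing, put a number on that difference by measuring phosphorylation of a separate substrate, corrected for enzyme amount. Then repeat the cytometry with two independent mutant clones and a drug with an unrelated mechanism, and measure how far CDPK1 is inhibited in treated parasites. Mention that BKI 1294 also inhibits PKG, on which the mutant may depend more heavily.

If only one clone shifts, report a clonal difference. If the unrelated drug shifts as well, report a general change in sensitivity. If the controls are clean and growth stops while mutant CDPK1 is still working, write that action outside CDPK1 is a leading explanation, and give the mutant's activity beside the EC50 values.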